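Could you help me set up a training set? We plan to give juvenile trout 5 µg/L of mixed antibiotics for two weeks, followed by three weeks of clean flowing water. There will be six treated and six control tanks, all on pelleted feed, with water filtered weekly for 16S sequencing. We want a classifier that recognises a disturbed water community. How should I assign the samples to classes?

Your sampling runs on well after the stimulus stops, in material that is continually replaced. Wherever there is turnover, a response can be over before the later samples are taken. When dog stem cells are turned into blood, for instance, the progenitors show up around day seven and can be gone by day nine, so a harvest timed from human experience misses them. Nobody knows why they come so early, but the risk of borrowing a timetable applies to you too.

Here the tempting timetable comes from host microbiomes, where antibiotic effects linger. Calling everything after dosing disturbed could fill that class with ordinary water and produce false alarms.

In carp tanks, the water's shift can fade within a week of washout while skin stays altered, probably because exchange removes both drug and bacteria. At low doses it can also take two weeks to emerge. I only suspect the same for trout, so sequence the last exposure day first, then check each other date. Using training tanks only, compare Bray–Curtis distances from treated tanks to same-day controls with distances among those controls. Label water disturbed only where the excess is clear, omit ambiguous dates, and record exposure history separately.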